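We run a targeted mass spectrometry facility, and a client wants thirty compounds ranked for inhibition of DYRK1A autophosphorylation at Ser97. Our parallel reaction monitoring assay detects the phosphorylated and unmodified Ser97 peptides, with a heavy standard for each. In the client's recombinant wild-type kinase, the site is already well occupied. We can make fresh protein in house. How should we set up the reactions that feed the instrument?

Most people would first strip the kinase with lambda phosphatase and add ATP back. Occupancy would fall and stay down, because Ser97 is modified only during folding. Wild type expressed in the cold also fails to respond, apparently because activation-loop tyrosine phosphorylation must come first. Whatever the detector, the remedy is to combine cold expression with a mimic of that earlier step.

1. Build DYRK1A Y319E with GST at the N terminus and Twin-Strep at the C terminus. Y319D is an alternative. Keep Tyr321, whose acidic mutants aggregate.
2. Produce it in E. coli from a cold-shock vector at 6 °C, with 1 mM IPTG for 24 hours.
3. Working cold, capture it on Strep-Tactin and then glutathione resin. Leave it bound and use no phosphatase.
4. Suspend 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. Incubate at 37 °C with compound (1% DMSO) for 30 minutes, then with BSA at 0.1 mg/ml for 30 minutes. Add 100 µM ATP for two hours. Using 1 mM can weaken inhibition.
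6. Elute in SDS-urea buffer, remove the detergent, digest and add your standards. Calculate occupancy as phosphorylated peptide divided by the sum of both forms.
7. Convert occupancies to relative activity with (compound − no ATP)/(vehicle − no ATP), and fit a four-parameter logistic curve.

This preparation was developed for blots, so check that your instrument can quantify so little protein. Before the full set, run wild type and mutant with and without ATP. Only the mutant should gain occupancy, although both should phosphorylate a substrate peptide similarly.

Test hits against tyrosine and peptide phosphorylation too, to see which are selective for Ser97. Finally, the mutant probably captures only part of the folding intermediate's behaviour, so have the client confirm hits in cells, adding compound before inducing wild type.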